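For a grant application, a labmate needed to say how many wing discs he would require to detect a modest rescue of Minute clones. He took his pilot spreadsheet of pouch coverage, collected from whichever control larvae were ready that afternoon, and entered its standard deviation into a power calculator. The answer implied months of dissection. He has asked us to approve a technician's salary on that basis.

Re-estimate the standard deviation from larvae of one sex before budgeting anything. Minute coverage runs well below the female level in males, so his mixed pilot counts that separation as noise. Required sample size scales roughly with variance, meaning that halving the standard deviation would cut it to about a quarter. He should run a sexed pilot, recalculate, and plan same-sex controls for each heat shock. He should size a border-apoptosis assay separately, because that readout has no detectable sex gap, and coverage alone cannot show that competitive death was rescued.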